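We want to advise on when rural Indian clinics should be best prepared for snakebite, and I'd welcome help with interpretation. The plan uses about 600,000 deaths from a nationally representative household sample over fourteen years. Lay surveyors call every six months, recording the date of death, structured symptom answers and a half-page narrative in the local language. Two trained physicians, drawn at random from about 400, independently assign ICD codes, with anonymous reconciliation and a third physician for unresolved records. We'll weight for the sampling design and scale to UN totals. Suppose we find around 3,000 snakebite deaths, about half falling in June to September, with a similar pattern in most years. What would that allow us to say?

Three thousand of 600,000 deaths is 0.5%. Against roughly nine to ten million Indian deaths annually, that implies around 45,000 to 50,000 snakebite deaths a year before weighting, which could shift the figure appreciably. Seasonally, 1,500 deaths in four months against 1,500 in eight gives a monthly rate twice that of the remaining year. An even spread would put only 1,000 in June to September, and counting noise is a few dozen, perhaps somewhat more with clustering.

Physicians could disagree about which deaths were snakebites. However, a bite followed by death within hours or days is a distinctive event that families can describe without medical knowledge, and double coding with adjudication across 400 physicians dilutes individual habits. Even a 10% net coding error would move the total by only about 5,000 and leave the seasonal ratio intact if spread evenly. Erasing the peak would require half the monsoon cases to be false, with no equivalent error in other months. Unrecognised night-time krait bites may cause some undercounting, but would probably hide monsoon deaths at least as often as others.

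Timing errors are also small beside the signal. Visits every six months mean an average recall of about three months, and the date of death is recorded. Misdating by a few weeks would mostly blur a four-month peak, while the delay from bite to death is usually too short to shift it.

The finding would therefore support saying that snakebite kills on the order of 50,000 Indians annually, with a recurring concentration during the southwest monsoon. Rural clinics should have antivenom, trained staff, airway support and referral transport ready by May, and sustain peak readiness through September. Year-round cover remains necessary because half the deaths occur outside that window. Regional timing should follow local data, especially where the northeast monsoon dominates, and stock quantities need bite and treatment counts as well as deaths.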